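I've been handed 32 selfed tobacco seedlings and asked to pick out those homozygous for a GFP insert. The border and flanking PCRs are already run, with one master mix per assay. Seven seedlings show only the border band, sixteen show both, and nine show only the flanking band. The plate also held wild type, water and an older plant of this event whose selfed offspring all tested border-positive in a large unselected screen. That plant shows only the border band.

Tobacco is allotetraploid, so I should consider whether the two-band lanes mean what they seem to. They can mislead when flanking primers, deprived of an intact target in a homozygote, amplify a similar-sized homeolog. If wild-type DNA were the only evidence of specificity, I would sequence the flanking products from the two-band seedlings.

But the older plant answers the question. Its progeny test establishes that it is homozygous, it carries the same homeologs, and it gave no flanking product on this very plate. Its border band shows that the DNA amplifies. These primers therefore stay silent under these conditions when both target copies are interrupted, and extra sequencing is unnecessary.

I'll read the gel in the ordinary way. The seven border-only seedlings are homozygous, the sixteen with both bands are hemizygous, and the remaining nine lack this insert. That sits comfortably with 1:2:1. I'll pot up the seven today and keep the older plant's DNA for future plates.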